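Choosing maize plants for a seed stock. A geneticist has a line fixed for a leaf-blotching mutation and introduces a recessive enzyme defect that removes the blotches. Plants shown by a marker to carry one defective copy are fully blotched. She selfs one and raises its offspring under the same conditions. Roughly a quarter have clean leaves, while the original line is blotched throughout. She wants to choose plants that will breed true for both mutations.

She should choose the clean plants. Selection by appearance misleads when one copy of a normally recessive allele suppresses lesions, as sid2 does in Arabidopsis atips1. Three quarters of a selfed family are then clean, and only a third of those are double homozygotes.

Here, however, known heterozygotes are blotched in the same background and environment. Suppression is therefore recessive for this trait, and the clean quarter agrees with that. She can read those plants as double homozygotes, self them and keep their seed in the usual way.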